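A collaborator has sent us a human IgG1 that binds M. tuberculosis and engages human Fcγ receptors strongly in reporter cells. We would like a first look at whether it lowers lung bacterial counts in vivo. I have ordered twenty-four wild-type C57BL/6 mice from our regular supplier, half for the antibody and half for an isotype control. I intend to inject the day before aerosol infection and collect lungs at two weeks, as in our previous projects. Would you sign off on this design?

Reusing the two-week harvest is the customary choice, and its weakness is that it assumes the new animals follow the old infection time course. That can fail in mice engineered to carry human Fcγ receptors, whose untreated lung counts may be low at two weeks and so obscure protection. Those mice call for a harvest near three weeks and an extra dose midway.

In your project, however, the human receptors are only in the reporter cells. The animals are the wild-type strain for which two weeks already works, so go ahead with your schedule.

Randomize the mice, spread both treatments across cages, and expose everyone in the same aerosol run. On day 14, plate serial dilutions of lung homogenate and have someone count the colonies without knowing the groups. Compare mean log10 counts and give a confidence interval for the difference. To check that twelve per group provides about 80% power, put your historical standard deviation and the smallest worthwhile reduction, both in log10 units, into 16 × (SD/difference)².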